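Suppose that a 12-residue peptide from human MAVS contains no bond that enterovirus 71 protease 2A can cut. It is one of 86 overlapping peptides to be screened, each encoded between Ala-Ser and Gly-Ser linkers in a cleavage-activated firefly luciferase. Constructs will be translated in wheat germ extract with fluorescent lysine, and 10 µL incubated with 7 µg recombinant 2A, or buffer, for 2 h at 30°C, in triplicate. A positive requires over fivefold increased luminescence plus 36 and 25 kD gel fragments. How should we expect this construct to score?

The glycine of the Gly-Ser linker deserves attention. Enteroviral 2A cuts immediately before a glycine, and takes much of its remaining specificity from the four residues upstream, favouring threonine or serine at P2 and a hydrophobic residue such as leucine at P4. Every insert here is followed by a glycine, so cloning creates a candidate bond that the peptide itself does not contain.

For that bond to matter, the last four residues of the insert must suit the enzyme. Most endings will not, but MAVS is rich in serine and threonine, and 86 overlapping peptides offer many chances. With 7 µg of protease and two hours, even a mediocre site could be cut appreciably.

Neither readout would expose this. Cutting at the junction would activate the luciferase just as cutting within the insert would, and would shift the fragments by only about a kilodalton or less, so they would still appear near 36 and 25 kD. Triplicates would agree, and the buffer control would remain uncut.

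The construct will therefore probably score negative if its ending fits 2A poorly, but it could be a convincing false positive if it ends in something like Leu-X-Thr-X. Inspect the sequence across the junction. If it scores positive, change the linker glycine to alanine and retest, since loss of cleavage would implicate the junction. Confirm any proposed MAVS site by mutating it in the full-length protein.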